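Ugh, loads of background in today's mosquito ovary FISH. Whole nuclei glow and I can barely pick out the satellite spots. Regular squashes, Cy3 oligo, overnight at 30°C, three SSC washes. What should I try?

My first bet is excess probe sticking under low stringency. I'd try these in order:

1. Rewash today's slides. Soak off the coverslips and wash twice for ten minutes in 0.2x SSC at 37°C, trying one slide first because short or AT-rich oligos can wash off.
2. Next run, use a fifth as much probe. If the glow persists, hybridize at 37°C.
3. Add RNase A before hybridization, at 100 µg/ml for an hour at 37°C, since ovaries are rich in RNA.

Include a slide without probe. If that glows too, it's autofluorescence, so use fresh fixative and fix for less time. If only probed slides glow despite these changes, try a fresh probe aliquot alongside an oligo you know works.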